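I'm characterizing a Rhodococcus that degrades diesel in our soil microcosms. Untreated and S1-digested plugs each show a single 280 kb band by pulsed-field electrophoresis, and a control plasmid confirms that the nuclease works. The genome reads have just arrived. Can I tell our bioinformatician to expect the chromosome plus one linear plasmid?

Tell them to expect at least one plasmid. Even with working S1, a similarly sized circle could sit in the untreated well, then join your band once opened.

Design a specific probe for every candidate replicon and blot both lanes, including the wells. A retained circle's signal moves from well to band after S1, whereas the visible plasmid marks both bands.

Because some circles migrate untreated, also cut each plasmid once, far from its putative ends. Expect one full-length fragment from a circle and two shorter fragments from a linear molecule.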